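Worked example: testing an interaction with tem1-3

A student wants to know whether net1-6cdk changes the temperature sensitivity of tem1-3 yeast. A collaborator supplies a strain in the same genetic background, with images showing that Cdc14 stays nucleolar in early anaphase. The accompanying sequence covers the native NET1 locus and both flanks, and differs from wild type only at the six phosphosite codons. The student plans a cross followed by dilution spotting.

Cross the strain as supplied. Rebuilding is needed when an allele also carries a tag, which can reverse an interaction, as reported for net1-6cdk-TEV-9Myc, in ways a tagged wild type cannot rule out. Here the sequence shows only the intended substitutions, so there is nothing to remove.

Germinate spores at 23°C and identify the allele by PCR or sequencing. Spot tenfold dilutions of several independent double mutants next to single-mutant siblings, at temperatures bracketing the tem1-3 limit. Provided the tem1-3 siblings remain temperature-sensitive, read better growth of the doubles as suppression by the substitutions.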